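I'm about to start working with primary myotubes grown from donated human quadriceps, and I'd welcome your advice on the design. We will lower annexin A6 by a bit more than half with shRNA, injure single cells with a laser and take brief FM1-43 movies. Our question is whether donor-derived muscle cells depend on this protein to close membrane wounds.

Short dye traces often leave resealing undecided. In one immortalized line, partial annexin A6 knockdown leaves about half unclassifiable, yet most wounded cells detach within an hour, unlike controls. Labs disagree, and primary myotubes need their own check.

Map wounded and unwounded cells on gridded glass, including scrambled controls. At one hour, count every missing cell and stain for viability, since loss alone cannot prove failed repair. Distrust attachment if unwounded cells leave or dead ones stay. Otherwise, if traces are ambiguous, present loss and viability with your dye results, including undetermined traces.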